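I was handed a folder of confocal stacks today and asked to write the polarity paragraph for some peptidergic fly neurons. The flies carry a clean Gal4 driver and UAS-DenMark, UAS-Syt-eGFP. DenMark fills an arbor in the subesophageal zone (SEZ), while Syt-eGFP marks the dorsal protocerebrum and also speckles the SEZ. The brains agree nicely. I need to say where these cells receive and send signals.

Before calling those speckles output, I need to see the reporter alone. It can stain the SEZ green with unrelated drivers, and my brains would all share that fault. The evidence is only qualitative, so I'll test our stock by crossing it to flies without Gal4, staining and imaging both groups together at identical settings. Only speckles that track our neurons' branches and clearly exceed control variation will count. Today I'll write, "Labeling suggests SEZ input and protocerebral output. SEZ puncta were not interpreted because the reporter can stain this region aberrantly."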